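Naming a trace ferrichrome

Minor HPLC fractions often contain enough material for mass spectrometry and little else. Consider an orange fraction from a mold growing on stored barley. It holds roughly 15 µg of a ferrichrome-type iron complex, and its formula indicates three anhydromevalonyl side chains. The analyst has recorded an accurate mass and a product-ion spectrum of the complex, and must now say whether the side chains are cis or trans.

Such data arise because siderophores are usually purified as their colored iron complexes, whose cis and trans forms fragment similarly. To distinguish them, strip the iron with 8-hydroxyquinoline and fragment the protonated ligand. Strong loss of internal hydroxyornithine (130.074 Da), leaving all three acyl groups attached, indicates trans. A sparse series of acyl losses (112.052 Da each) indicates cis. Check intensity and accurate mass, since cis also weakly loses an acyl group plus water (130.063 Da). Few compounds support this rule, so compare doubtful spectra with standards.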